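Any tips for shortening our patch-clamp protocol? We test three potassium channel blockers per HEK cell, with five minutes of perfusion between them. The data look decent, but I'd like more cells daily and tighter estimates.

I'd first check whether you need the full five minutes. Plot current against time in your existing recordings and see when block and washout actually plateau. Then switch solutions on a preset criterion, such as less than 2 to 3% change over 30 seconds, with test pulses every 10 seconds and recovery to at least 90% of baseline.

If bath exchange is the slow step, a local multibarrel perfusion tip about 100 to 200 µm from the cell cuts it to seconds. Failing that, reduce the bath volume, shorten the tubing after the manifold and run at around 2 mL/min. A switch to high potassium will time the exchange for you.

If exchange is fast but recovery is slow, the blocker itself is limiting and more flow won't help much. Apply that one last or give it separate cells, and rotate the order of the reversible ones. For IC50s, cumulative ascending concentrations of one blocker per cell avoid intermediate washes altogether.

For tighter estimates, normalise each response to its preceding baseline, compensate series resistance by 70 to 80%, and include a few vehicle-only cells to measure rundown. Choose moderately expressing cells, since huge currents bring voltage errors. Before switching over, compare the short and original protocols on about five cells each to catch obvious carryover.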